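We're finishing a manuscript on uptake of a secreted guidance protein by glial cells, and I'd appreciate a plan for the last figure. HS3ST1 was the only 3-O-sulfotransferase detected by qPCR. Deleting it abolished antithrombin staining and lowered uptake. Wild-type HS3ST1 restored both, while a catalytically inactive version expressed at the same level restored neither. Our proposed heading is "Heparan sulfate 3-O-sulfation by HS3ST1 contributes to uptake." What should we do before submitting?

You can build the figure from what you have and keep the heading. Extra structural work becomes necessary when authors use negative qPCR and antithrombin staining to argue that 3-O-sulfation is absent or unnecessary, since other motifs can persist unseen. Your claim rests on a decrease that only the active enzyme reverses. That shows its products contribute, whatever other 3-O-sulfated structures remain, so you do not need mass spectrometry to support it.

Start with a panel showing the edit and the isoform expression data. Follow it with antithrombin staining for the parental cells, the knockout and both rescue lines. Make uptake in those same four groups the main panel, plotting independent experiments as individual points and giving effect sizes with confidence intervals.

Emphasize the comparison between active and inactive HS3ST1, because it ties the phenotype to catalysis. Place the evidence for equal expression beside it. In the legend, state the ligand concentration, the incubation time and how you separated internalized protein from surface signal. Then go ahead and submit.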